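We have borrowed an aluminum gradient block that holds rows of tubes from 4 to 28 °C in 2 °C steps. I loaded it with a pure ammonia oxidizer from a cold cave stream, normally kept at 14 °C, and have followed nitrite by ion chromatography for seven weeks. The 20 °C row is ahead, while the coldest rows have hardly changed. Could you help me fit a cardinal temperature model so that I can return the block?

Ask to keep the block, because the model needs rates that have stopped changing. However fine the gradient, every tube contains cells that recently came from 14 °C. Such an organism can lead at a temperature where it later fades, so fitting now could put both the optimum and the maximum too high.

Continue the 14, 16, 18, 20 and 22 °C rows in triplicate for three passages or more. With 1 mM ammonium, move 20% into fresh medium whenever a tube reaches 600–700 µM nitrite, and put the new tube in the same row. Keep following the old one for its final nitrite.

For every passage, regress ln(nitrite) on time over the exponential stretch. Exclude rows whose slope or final nitrite keeps dropping relative to the 14 °C row. Slowing can continue past passage two, so extend any doubtful series. The quickest row that holds steady is your optimum, and only settled rates belong in the model.

The cold rows may need a year, so arrange the loan accordingly.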